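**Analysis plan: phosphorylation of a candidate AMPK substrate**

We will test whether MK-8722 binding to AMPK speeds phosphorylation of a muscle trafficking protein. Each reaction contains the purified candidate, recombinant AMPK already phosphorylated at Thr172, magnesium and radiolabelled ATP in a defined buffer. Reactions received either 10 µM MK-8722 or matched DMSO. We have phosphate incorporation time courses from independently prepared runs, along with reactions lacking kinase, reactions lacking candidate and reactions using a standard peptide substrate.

The usual approach is to compare a saturating dose with vehicle and credit the difference to direct activation. Its flaw appears in living cells, where 10 µM MK-8722 can impair respiration, raise AMP and stimulate AMPK by a second route. Cellular work therefore calls for the lowest dose that gives strong substrate phosphorylation.

These reactions contain purified proteins in buffer. There are no mitochondria for the drug to impair, so that route is absent. We will use the ordinary comparison at 10 µM, as follows.

1. We will subtract the background measured without kinase. Reactions lacking candidate will show whether AMPK autophosphorylation contributes to the signal and needs correcting.
2. We will convert the corrected counts into moles of phosphate using the specific radioactivity of the ATP.
3. We will plot incorporation against time and fit the early, linear portion to obtain each initial rate.
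4. We will confirm that the drug accelerates phosphorylation of the standard peptide, showing that this enzyme preparation responds.
5. For the candidate, we will calculate fold activation within each run as the rate with MK-8722 divided by the rate with DMSO.
6. We will average the log ratios across independent runs, calculate a 95% confidence interval and transform the results back to the original scale. Duplicate tubes will be averaged within their run first.

An interval lying wholly above one will be read as evidence that direct activation of AMPK speeds phosphorylation of the candidate. That reading requires no dose reduction or energy-stress control.

We will report the AMPK isoforms, any affinity tags and the β-Ser108 phosphorylation state if known, because apparent potency varies widely between enzyme assays. The conclusion will apply to this reconstituted system, and any later cell experiment will have its dose chosen from cellular data.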